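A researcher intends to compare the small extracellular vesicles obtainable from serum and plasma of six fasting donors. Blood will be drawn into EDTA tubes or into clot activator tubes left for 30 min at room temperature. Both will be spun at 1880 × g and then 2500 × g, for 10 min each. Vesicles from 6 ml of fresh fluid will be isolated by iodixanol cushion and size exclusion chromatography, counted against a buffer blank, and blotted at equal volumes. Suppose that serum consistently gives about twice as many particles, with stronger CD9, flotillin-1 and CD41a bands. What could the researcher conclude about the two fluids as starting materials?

The tubes are where your two samples part company, so I would look there first. A clot could trap vesicles, but that would lower the serum yield, and you see the opposite. Any trapping is evidently outweighed by what serum gains. During the 30 minutes of clotting, thrombin activates platelets, which release vesicles carrying CD9 and CD41a, whereas EDTA largely suppresses this by chelating calcium. EDTA can also disturb the CD41 complex, but that matters little on a denaturing blot and would not explain the flotillin-1 difference.

The clot activator is usually silica, and neither it nor anything else shed by the tube would appear in a buffer-only blank. To explain the count, though, this material would have to survive both spins, band on iodixanol and elute with vesicles in numbers matching the entire plasma yield. Dense silica should mostly leave with the clot or sediment away, and it could not strengthen three protein bands.

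Lipoproteins also register as particles, and some will survive purification. However, the donors are fasting, the samples are paired, and the density and size steps together remove most of them. Those remaining may blur the exact ratio, but would not produce the marker increase. Both fluids meet the same gradient and column, and loading equal volumes from equal inputs is the right way to compare yield. Using fresh fluid also avoids fragmenting residual platelets by freezing.

You can conclude that serum yields about twice as many particles by this method and contains more small vesicles, with the CD41a increase pointing to platelet release during clotting as a major source of the excess. The fluids are therefore not interchangeable, and the higher serum yield does not mean that more vesicles were circulating. I would choose EDTA plasma to represent circulating vesicles, and serum if you want those released during coagulation.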